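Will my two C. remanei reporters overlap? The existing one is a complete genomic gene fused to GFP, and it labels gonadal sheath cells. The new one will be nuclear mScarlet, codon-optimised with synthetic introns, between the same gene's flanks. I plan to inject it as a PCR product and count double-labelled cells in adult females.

Best answer: Matching flanks don't guarantee matching regulation. Control elements can also lie between exons, where they vanish whenever a new reading frame is substituted. Your green reporter retains any such elements and your red one doesn't, so you might find green-only sheath cells and put it all down to mosaicism.

Whether your gene behaves this way needs testing. The precedent is C. elegans glb-12, whose flanks work in the somatic gonad only with its native introns, which probably harbour enhancers. Synthetic ones are no replacement, but co-injecting the real ones works.

Try that here. Amplify every intron in short pieces, purify them, and add each at 2–6 ng/µL. Make several lines with the pieces and several without, and inspect the sheath in at least ten animals per group. If red nuclei appear only with the pieces, use those lines for your counts.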